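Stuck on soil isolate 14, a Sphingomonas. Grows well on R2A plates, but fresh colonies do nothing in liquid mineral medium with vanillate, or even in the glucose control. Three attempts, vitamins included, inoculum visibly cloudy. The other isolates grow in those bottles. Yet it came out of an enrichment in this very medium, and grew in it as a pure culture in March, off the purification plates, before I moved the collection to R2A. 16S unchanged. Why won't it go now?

My best bet is that it can't manage the jump from R2A straight into mineral liquid. If the purification plates were mineral agar, the March cells were already adapted. Restreak on your mineral medium set with 1.5% agar, with the same vitamins and glucose or vanillate, so it adjusts to the nutrients before facing liquid. This may not work for your isolate, so inoculate liquid at equal density from both agars. Growth only from mineral agar points to the previous medium.

If that fails, wean it back by growing it in R2A broth to early turbidity, then passing 1:10 into mineral medium with glucose or 1 to 2 mM vanillate plus 10% R2A, then 1%, then none. Use 25 to 28°C with gentle shaking, and allow each step up to a week.

Next is a nutrient that R2A supplies and your vitamins don't, such as an amino acid, which carryover could have covered in March. Third is a heritable change during R2A passage, which 16S wouldn't reveal. Losing vanillate genes alone wouldn't explain the glucose failure.

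To separate them, run glucose medium alone, with 0.01% casamino acids, and with 0.005% yeast extract alongside the restreak, including supplement-only controls. Growth that survives two unsupplemented transfers means adaptation, while continued dependence means a requirement. If you have a March freezer stock or the old plates, test those in parallel. If only they grow after both lines have been on the same agar, the R2A line has changed and should be replaced.

Failing that, reisolate from the enrichment on vanillate mineral agar. Once it grows, freeze it straight away and keep working cultures on vanillate.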